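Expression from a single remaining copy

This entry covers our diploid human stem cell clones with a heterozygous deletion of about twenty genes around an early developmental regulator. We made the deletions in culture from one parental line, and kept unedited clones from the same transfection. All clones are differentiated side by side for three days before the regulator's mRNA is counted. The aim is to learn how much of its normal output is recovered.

The standard approach compares one-copy and two-copy samples directly, which can overstate compensation in embryos whose mothers carry the deletion and make altered eggs. Our deletions arose in culture, so use the direct comparison.

1. Average the counts within each clone, because clones are the independent replicates.
2. Divide the deletion mean by the unedited mean to get R. Both share one parental line, so no maternal difference enters.
3. Report recovery as 2R − 1, since uncompensated cells would give R = 0.5.
4. Bootstrap the clones, so that the interval reflects variation among them.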